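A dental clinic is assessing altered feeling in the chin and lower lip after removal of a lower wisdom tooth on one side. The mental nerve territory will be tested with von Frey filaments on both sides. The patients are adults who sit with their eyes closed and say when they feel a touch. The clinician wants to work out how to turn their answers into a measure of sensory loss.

Most people would use fine filaments and compare sides, and here that is right. Each answer reflects force, sensitivity and attention. Rats must be kept eating to expose the chin, and their withdrawal thresholds then require filaments reaching 40 g, while their uninjured side can drift upward after surgery. These patients hold still and report touch, so no feeding enters the measurement. Since detection becomes likelier with force, step down after each felt touch and up after each miss. Average the log forces at reversals, and compare the affected side with the other.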